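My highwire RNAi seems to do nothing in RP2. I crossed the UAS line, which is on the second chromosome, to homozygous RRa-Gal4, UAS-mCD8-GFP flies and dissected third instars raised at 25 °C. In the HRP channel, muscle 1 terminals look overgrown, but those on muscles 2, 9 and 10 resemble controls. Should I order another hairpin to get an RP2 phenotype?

Change the cross first. Your larvae carry the driver-GFP chromosome once, so treat them as aCC-only at this stage. Detectable RP2 labeling generally requires it twice, and another hairpin would face the same problem. Using double balancers, make flies homozygous for both hairpin and driver, cross them back to the driver stock, and dissect those offspring alongside driver-homozygous controls. Not every lab sees this dependence, so check that GFP is missing from muscles 2, 9 and 10 now and appears with the second copy. Then confirm knockdown in RP2 and recount its boutons.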